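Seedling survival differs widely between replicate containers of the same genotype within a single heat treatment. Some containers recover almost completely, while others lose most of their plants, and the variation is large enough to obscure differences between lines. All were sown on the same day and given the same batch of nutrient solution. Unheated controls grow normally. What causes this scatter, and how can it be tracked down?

Uneven heating is likeliest, since a degree or two can decide survival. Check these in order:

1. Position changes exposure to fans, lamps and walls. Map survival by location and log temperature at leaf height, then avoid extreme spots or rotate containers. If heating lasts days, log humidity too, since dry spots may dehydrate shoots even with roots submerged.
2. Solution volume changes how quickly roots warm and whether they stay submerged. Match containers and fill levels, and probe the solution.
3. Density and seedling size affect evaporative cooling and water loss. Thin to equal, uniform stands.

To separate these, repeat with one genotype, equal volumes and randomised positions. Deaths in the same locations implicate the chamber, while vanishing scatter suggests container differences. If neither happens, check recovery conditions and look for root rot.

Meanwhile, put every line in every container and analyse containers as blocks, which helps even if the cause stays hidden.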